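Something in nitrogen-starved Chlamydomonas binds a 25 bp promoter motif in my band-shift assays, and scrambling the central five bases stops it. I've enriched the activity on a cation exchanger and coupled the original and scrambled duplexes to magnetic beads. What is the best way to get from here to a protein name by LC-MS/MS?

Split your fraction between the two bead types, incubate, and keep the liquids. Add the liquid from the scrambled beads to unused original-motif beads, and vice versa. Incubate again, wash equally, salt-elute, and compare these eluates by LC-MS/MS.

Eluting the first beads instead can leave your protein lost among nonspecific binders and present in the negative control. The extra round removes sticky material from both samples and takes your protein out of the control beforehand. Proceed only if band shifts show that the first scrambled beads spare the activity while the original-motif beads deplete it.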